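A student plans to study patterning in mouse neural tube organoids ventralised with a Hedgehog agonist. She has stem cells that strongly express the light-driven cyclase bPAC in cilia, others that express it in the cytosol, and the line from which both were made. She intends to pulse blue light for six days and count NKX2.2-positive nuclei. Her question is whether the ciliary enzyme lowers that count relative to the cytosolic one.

**1. Can she assume the cytosolic line gives an untreated baseline?**

No. In GPR161-null human forebrain organoids, prolonged activation of cytosolic bPAC itself reduces ventral progenitors. That isn't established for agonist-treated mouse tissue, but it could mask a ciliary effect there.

**2. How does she check?**

She lights the cytosolic line and its bPAC-free parent identically for all six days. A smaller NKX2.2-positive fraction in the cytosolic line disqualifies it as a negative control.

**3. What does she do until specificity is shown?**

She handles both constructs as treatments and scores each against its own unlit cultures.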